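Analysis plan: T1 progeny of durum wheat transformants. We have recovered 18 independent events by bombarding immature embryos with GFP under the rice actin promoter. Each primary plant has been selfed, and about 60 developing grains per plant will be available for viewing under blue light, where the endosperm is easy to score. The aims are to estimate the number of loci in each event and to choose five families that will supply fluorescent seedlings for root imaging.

Families will be chosen on seedling fluorescence. Endosperm and embryo normally inherit the same inserts, but after bombardment the embryo may fail to express them, even from a constitutive promoter. Endosperm counts run roughly a tenth too high overall, and an occasional event gives no expressing seedlings. Every event will therefore be checked, including those whose endosperm fits 3:1.

1. Embryos from both bright and dark grains will be isolated 20–25 days after anthesis, germinated for a few days and scored with grain identity preserved.
2. Grains will be classed as positive in both tissues (a), endosperm only (b), embryo only (c) or neither (d).
3. The primary outcome will be a/(a+b), reported by event, since pooling would hide families that fail completely.
4. Each tissue will be tested against 1:1, 3:1 and 15:1, with rejection at chi-square above 3.84. We will report expressing loci, or no fit where appropriate.
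5. Dark seedlings will undergo PCR to identify silent carriers.

Five families with high agreement and fluorescent roots will advance, and expression will be rechecked in T2.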